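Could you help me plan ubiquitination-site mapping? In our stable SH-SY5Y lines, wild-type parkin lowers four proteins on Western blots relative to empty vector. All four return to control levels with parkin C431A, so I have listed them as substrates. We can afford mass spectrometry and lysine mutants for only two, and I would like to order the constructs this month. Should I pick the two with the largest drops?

Recheck the list first. Cysteine 431 mutations can also disable parkin's transcriptional repression, so some candidates may not be substrates. Add an N-terminal nuclear export signal (NES) to wild type (WT), confirm nuclear depletion, and match expression. Including empty vector (EV), measure each mRNA and calculate R = (EV − NES)/(EV − WT) from normalized bands. Prioritize proteins with R near or above one whose mRNA the fusion leaves unchanged, and confirm faster turnover before mapping. R near zero suggests repression, although degradation inside the nucleus would also disappear.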